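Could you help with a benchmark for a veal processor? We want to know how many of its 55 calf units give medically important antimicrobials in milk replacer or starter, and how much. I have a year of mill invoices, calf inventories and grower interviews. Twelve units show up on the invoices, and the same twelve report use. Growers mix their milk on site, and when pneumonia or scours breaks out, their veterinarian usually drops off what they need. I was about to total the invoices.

The supplies that the veterinarian drops off are what could change your answer. Premix sold that way never enters a mill's accounts, and growers may not mention something they stirred into milk for a few days. Both your sources could be missing the same units, perhaps half of all users. That fraction rests on limited dairy evidence, so find your own figure as follows.

1. Get sales records and prescriptions from every practice attending any of the 55 units. Include handwritten prescriptions and earlier ones that remained valid. Ask growers directly what went into milk or starter during outbreaks.

2. Link each prescription to a mill delivery, a practice sale or no purchase. Call it unfilled only after searching the practice's sales.

3. Work backward from deliveries too, since some may lack prescriptions. Count a unit if any source shows a purchase or reported use, and keep unfilled prescriptions on their own list.

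4. Compute drug grams as feed kilograms × mg/kg ÷ 1000. Where feed quantity is missing, use calves × treatment days × daily intake. Default daily intakes are 15 g of replacer powder per kilogram of body weight, 2 kg of calf feed, or 2% of body weight for total dry matter. Prorate to your year and divide by calf-years.

5. Confirm that stated durations are actual treatment days, since they may only reflect prescription validity. Have growers supply missing calf numbers and clarify whether figures mean calves present or raised annually.

6. Compare sources using Lin's concordance coefficient and Bland–Altman plots. Analyze medically important drugs separately, because ionophores can mask disagreement.

If the practices withhold their records, tell the processor that at least twelve units used these drugs and that veterinary supplies may account for more. Either way, explain that buying a drug does not prove the calves received it.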